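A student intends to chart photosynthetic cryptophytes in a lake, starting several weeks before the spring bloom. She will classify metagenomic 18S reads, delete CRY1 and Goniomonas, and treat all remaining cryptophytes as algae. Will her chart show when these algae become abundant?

Her series starts before the bloom, when pigmented cells can be scarce.

**1. Why does that matter?** In reservoir water, photosynthetic genus names can dominate cryptophyte reads even then. Abundant plastid-free cells that bind cryptophyte probes, mostly outside CRY1, possibly contribute.

**2. What should she add?** She should count plastid-bearing cryptophytes in Lugol-preserved samples, comparing counts and filtered reads on six to eight dates across the season as shares of matching taxa and sizes.

**3. Which should she plot?** She should plot read shares if they follow the counts, and counted biovolume otherwise.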